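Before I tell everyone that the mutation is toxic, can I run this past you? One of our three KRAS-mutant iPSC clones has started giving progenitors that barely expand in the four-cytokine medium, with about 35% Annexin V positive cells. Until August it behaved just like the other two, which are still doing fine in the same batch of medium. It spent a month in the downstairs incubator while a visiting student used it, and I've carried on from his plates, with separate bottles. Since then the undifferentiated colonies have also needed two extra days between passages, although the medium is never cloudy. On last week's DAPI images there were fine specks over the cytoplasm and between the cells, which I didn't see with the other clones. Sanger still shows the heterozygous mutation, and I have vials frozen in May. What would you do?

I'd hold off and test for mycoplasma today. Extranuclear DAPI specks, slower growth and clear medium after a month in other hands are a classic combination. Two healthy clones with the same mutation also argue strongly against toxicity.

- Quarantine the clone and discard its bottles. Run a mycoplasma PCR, with controls, on medium left for 48 hours or so on dense, antibiotic-free cells.
- Test the other two clones as well, and alert whoever uses the downstairs incubator.
- If it's positive, discard the cultures and anything frozen from them since the move, then clean the hoods and incubators. With May vials available, antibiotic rescue isn't worthwhile.
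- Thaw a May vial in quarantine with fresh reagents, test it after about a week, and bank more once it's clean. Then differentiate all three clones side by side.

If the PCR is negative, repeat with a different assay, since those specks need explaining, although apoptotic debris can mimic them. If both are negative, check identity by STR profiling and run a karyotype or SNP array for an acquired change. I'd return to the May stock either way.

Set aside this clone's data from the move onward. If the May cells behave like the other two, you'll know the problem was acquired in culture.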